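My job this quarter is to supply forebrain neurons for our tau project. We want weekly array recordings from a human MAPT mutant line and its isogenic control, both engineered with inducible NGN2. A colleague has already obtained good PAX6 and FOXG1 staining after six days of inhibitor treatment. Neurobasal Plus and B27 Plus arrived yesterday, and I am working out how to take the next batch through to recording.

The usual move would be to induce and replate directly into Plus for strong activity, but that can undermine the patterning. Neurons this young respond by raising HOXA1 and lowering TBR1. They would still spike, and I could spend months studying tau in cells with the wrong regional character.

I will retain six days of patterning, using 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Only after washing will I add 2 µg/mL doxycycline for two days, since forebrain identity is best established before NGN2 comes on.

The crucial purchase is standard Neurobasal and B27 lacking vitamin A. These will be my base for the first seven days on the arrays. Yesterday's delivery can wait until then, when it should boost firing while barely disturbing expression.

Retinoids are only the suspected culprit, and the timing comes from a single lab. I will set aside sister wells for early, late and no Plus, then examine FOXG1, TBR1, HOXA1 and PRPH at two weeks.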